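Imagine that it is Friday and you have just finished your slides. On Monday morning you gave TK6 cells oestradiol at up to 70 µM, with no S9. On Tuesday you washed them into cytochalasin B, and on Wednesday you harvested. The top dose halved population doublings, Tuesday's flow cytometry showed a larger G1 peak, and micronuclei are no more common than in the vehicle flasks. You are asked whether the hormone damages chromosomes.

That G1 peak would stop a genetic toxicologist. Micronuclei need mitosis, and your stalled cells may have divided only after the hormone was gone. That explanation is unproven, but one day's exposure can miss oestradiol despite ample toxicity, and recovery does not compensate. So leave it on until Wednesday, a full 48 hours. Then wash, give 23 hours in cytochalasin B, and harvest on Thursday with time-matched controls. The evidence for this timing is narrow, so run 4-hour and 23-hour exposures alongside. Say "negative" only when all three are valid and show nothing.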